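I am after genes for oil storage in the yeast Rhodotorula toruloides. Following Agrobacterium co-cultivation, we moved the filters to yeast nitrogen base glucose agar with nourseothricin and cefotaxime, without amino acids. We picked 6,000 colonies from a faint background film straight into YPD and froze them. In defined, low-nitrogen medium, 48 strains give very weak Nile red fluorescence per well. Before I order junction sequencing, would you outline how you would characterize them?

The background film is the detail that matters. Your colonies grew on minimal agar among untransformed cells and bacteria, then went directly into rich broth, so they never had to support themselves until the screen. Neighbours may have fed auxotrophs through selection. That mechanism is uncertain, and you will need to measure how many such strains you have.

A well with few cells gives little Nile red signal, so the screen concentrates them. Their fraction among hits equals f × p / h, with f their library frequency, p their probability of scoring, and h the hit rate. Here h is 0.8% and p approaches one. Just twelve in the whole library could supply a quarter of your list.

1. Streak every hit to single colonies on YPD, check for bacteria, and wash the cells.
2. Spot matched cell numbers, widely spaced, on YPD, drug-free selection agar and screening agar. Compare spot size and density with the parent over about a week.
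3. Repeat on minimal agar with glucose, glycerol, ethanol or acetate as the only carbon source, disregarding any that the parent cannot use.
4. Record good growth only on YPD as possible auxotrophy, poor growth throughout as a general defect, and carbon-specific failure as a utilization defect.
5. Attempt rescue with pools of amino acids, vitamins and nucleobases, followed by their individual members. If your screen uses nitrate, try ammonium too. Do not infer a biosynthetic gene from weak growth, which peroxisome defects can also cause.
6. Measure biomass and lipid under screening conditions, with and without the supplement. Treat the parent identically, because extra nitrogen can itself reduce oil storage. Restoration of both measurements points to nutrition.

Tally the classes, and sequence first the strains that reach normal biomass but remain lean. Assign a gene only after complementation or an independent deletion supports it.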